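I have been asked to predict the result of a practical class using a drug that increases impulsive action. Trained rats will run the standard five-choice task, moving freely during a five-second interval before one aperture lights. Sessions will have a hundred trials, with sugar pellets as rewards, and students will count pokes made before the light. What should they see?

This count registers only finished acts, and demanding endpoints can hide weaker activity. I think of retinal neurons that express a gene yet survive a toxin driven by it, probably because they make too little. In tasks with a required snout hold, the equivalent is a rat withdrawing and returning before the cue. Those frequent, incomplete responses need scoring because reward-port entries miss them.

But that measure needs a hold to break, and these rats may wander as they please. Turning away from any spot violates no rule, and the early poke is this task's established measure of failing to wait. I expect more premature pokes with the drug than with vehicle, and will have the students count them as usual.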